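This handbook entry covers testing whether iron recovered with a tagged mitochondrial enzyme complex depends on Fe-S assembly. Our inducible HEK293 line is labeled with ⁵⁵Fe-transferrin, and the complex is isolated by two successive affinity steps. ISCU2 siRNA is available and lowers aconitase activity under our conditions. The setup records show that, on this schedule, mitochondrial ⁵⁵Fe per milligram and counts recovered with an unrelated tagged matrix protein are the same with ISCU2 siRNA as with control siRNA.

Most people would first knock down ISCU2 and look for fewer counts, and here that is the right choice. The test fails when depletion overloads mitochondria with iron that contaminates the resin, in which case one depletes the ligating subunits instead. Our records show neither extra mitochondrial iron nor extra background.

1. Treat parallel cultures with ISCU2 or control siRNA on the recorded schedule, because longer depletion could change iron loading.
2. Label and purify both the complex and the unrelated bait, so that each condition has a background value.
3. Confirm the knockdown and blot for bait and partners, since lost protein would also lower counts.
4. Divide recovered counts by input protein and subtract background, which puts the samples on one scale.
5. Read a reproducible decrease as evidence that the iron depends on Fe-S assembly. Cluster type still needs structural or spectroscopic work.
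6. Keep recording lysate iron and control counts. Labs differ in whether they meet the overload artifact, so recheck after any change of cells or protocol.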